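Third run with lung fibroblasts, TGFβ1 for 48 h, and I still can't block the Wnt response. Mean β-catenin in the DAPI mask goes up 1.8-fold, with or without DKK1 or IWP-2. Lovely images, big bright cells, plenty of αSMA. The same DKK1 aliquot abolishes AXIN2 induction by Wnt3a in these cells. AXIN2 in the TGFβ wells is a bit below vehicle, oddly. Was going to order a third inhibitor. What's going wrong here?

There probably isn't a Wnt response to block, so hold off on the third inhibitor. TGFβ can raise β-catenin throughout a fibroblast, nucleus included, without activating canonical Wnt transcription. That fits your results: AXIN2 hasn't risen, your DKK1 demonstrably works, and IWP-2 changes nothing. Your large myofibroblasts also have a different shape, and a DAPI mask collects signal from the cytoplasm and membrane above and below the nucleus, especially in widefield.

Check your existing images first. Measure a cytoplasmic ring 1 to 2 µm wide around each nucleus, subtract each compartment's secondary-only background and calculate the nuclear to cytoplasmic ratio per cell. Compare with vehicle within each run. If both compartments rise and the ratio stays flat or falls, the cells are simply brighter overall. Then take confocal sections through the middle of the nuclei, with Wnt3a or CHIR99021 to show that the ratio can rise, or blot nuclear and cytoplasmic fractions with lamin and tubulin as markers, plus a cadherin to catch membrane carryover. Dephosphorylated "active" β-catenin and LEF1 won't settle it, as TGFβ can raise both without activation.

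If the ratio does rise, TGFβ may be enriching nuclear β-catenin independently of Wnt ligands, which neither inhibitor would prevent. In that case, β-catenin siRNA will tell you whether it matters for αSMA induction.

The small AXIN2 dip can happen with TGFβ, though check that your reference gene is stable. TGFβ may activate Wnt signalling in some fibroblasts, so check yours for an early pulse by adding 6 and 24 hour samples to the next run. If those are flat too, you have no evidence of canonical activation under these conditions.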